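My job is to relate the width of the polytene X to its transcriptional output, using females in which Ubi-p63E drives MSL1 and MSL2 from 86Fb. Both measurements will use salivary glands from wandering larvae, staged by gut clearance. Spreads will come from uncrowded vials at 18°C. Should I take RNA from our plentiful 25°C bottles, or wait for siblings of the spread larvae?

The obvious worry is unequal development, but staging by gut clearance instead of by age deals with that. What remains is that two measurements, meant to describe one animal, could come from two environments. An environment can alter how much protein a transgene supplies, so a shared genotype doesn't guarantee a shared dose.

From GAL4/UAS I would have guessed at less protein in the cold. In fact, these Ubi-driven proteins are more abundant at 18°C, by an unsettled margin and for no known reason. I could end up pairing width at a high dose with transcription at a lower one, and decide that the X swells considerably for little gain in output.

So I'll wait for the siblings, and take RNA and spreads from the same 18°C vials. If we later want to bring in 25°C data, I'll first blot glands from both temperatures for MSL1 and MSL2 against a twofold dilution series, and confirm the key result with both assays at 25°C.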